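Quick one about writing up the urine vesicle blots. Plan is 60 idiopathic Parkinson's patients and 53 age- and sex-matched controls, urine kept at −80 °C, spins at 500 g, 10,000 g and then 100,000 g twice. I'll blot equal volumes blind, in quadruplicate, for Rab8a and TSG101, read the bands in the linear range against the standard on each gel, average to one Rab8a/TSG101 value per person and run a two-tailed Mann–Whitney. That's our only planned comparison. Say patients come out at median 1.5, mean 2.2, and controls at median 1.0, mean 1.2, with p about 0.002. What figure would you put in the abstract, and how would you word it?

Let's put the two candidate figures on the board. The medians give 1.5/1.0, or 50% higher, and the means give 2.2/1.2, or about 83% higher. The patients' mean sits well above their median, which tells us there is a long upper tail. Quoting 1.8-fold would let those high values speak for the typical patient, and it would pair a difference in means with a p value that came from ranks. The medians suit both the data and the test.

Next we ask whether the denominator could mislead us. Equal volumes contain different amounts of vesicle material, but dividing by TSG101 largely handles that, and reading in the linear range against each gel's standard covers the blotting. A few faint TSG101 bands could inflate individual ratios, although that would move the mean far more than the median or ranks. To explain the whole shift, TSG101 per vesicle would need to be about a third lower across patients. Nothing here suggests that, and naming the ratio keeps our claim accurate.

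With one planned comparison, p needs no adjustment. It does not tell us how precise the 1.5 is, so we bootstrap a 95% confidence interval for the ratio of medians, resampling people within each group. We should also expect substantial overlap between groups, so we are reporting an association without claiming a diagnostic test.

So we quote 1.5-fold and write: "The median Rab8a/TSG101 ratio in urinary extracellular vesicles was 1.5-fold that of controls in idiopathic Parkinson's disease (60 patients, 53 age- and sex-matched controls; 95% CI for the fold difference, X to Y; two-tailed Mann–Whitney p = 0.002)." The interquartile ranges and means go in the results, beside a plot showing every participant.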